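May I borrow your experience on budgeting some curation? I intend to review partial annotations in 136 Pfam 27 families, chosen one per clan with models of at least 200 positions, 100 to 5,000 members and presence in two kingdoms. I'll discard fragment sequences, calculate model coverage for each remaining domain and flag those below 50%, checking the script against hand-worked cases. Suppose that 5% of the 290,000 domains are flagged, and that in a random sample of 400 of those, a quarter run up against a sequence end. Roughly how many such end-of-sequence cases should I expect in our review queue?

Let's put the arithmetic on the board, then ask what each handling step does to it. Flagging 5% of 290,000 domains gives us 14,500, and a quarter of those is 3,625.

We begin with family selection. Besides making the job manageable, taking one family per clan and filtering on length, size and taxonomic spread could make our set unrepresentative of long domains across Pfam. That would matter for a database-wide rate. Our queue, however, comes from these same 136 families, and the 400 cases were drawn randomly from that queue, so even a large difference from the rest of Pfam would leave our estimate untouched.

Next we discard fragments. That removes sequences labelled as incomplete, but can leave unlabelled fragments and truncated gene predictions. The coverage script then flags short matches whatever their cause, including single domains split into several hits. Could those side effects distort the count? Both steps happen before sampling, so their effects are already included in the 5% and the quarter. They influence what the curators will find, but the number of entries holds as long as we use the same definition of a sequence end throughout.

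Finally, the sampling adds some noise. A proportion of 25% from 400 cases has a standard error of about 2.2 percentage points, giving a 95% interval of roughly 21% to 29%. Concentration of cases in a few families doesn't widen that, because we sampled individual domains from the whole flagged set.

We should expect about 3,600 end-of-sequence cases among the 14,500 flagged domains, with a plausible range of roughly 3,000 to 4,300. Budgeting for 4,300 would give us a sensible margin.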